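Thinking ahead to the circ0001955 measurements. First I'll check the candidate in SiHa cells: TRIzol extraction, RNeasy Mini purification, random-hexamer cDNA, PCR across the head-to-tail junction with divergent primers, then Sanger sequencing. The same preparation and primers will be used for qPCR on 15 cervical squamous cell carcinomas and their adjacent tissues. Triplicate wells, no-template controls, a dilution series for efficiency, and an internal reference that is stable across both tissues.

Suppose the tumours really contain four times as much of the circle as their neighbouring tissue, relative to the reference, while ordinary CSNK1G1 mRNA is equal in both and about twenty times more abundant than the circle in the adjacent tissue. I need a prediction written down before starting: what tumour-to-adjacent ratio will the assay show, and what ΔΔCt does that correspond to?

Divergent primers face away from each other on ordinary CSNK1G1 mRNA, so its twentyfold excess should give no product and will not dilute the difference. Random hexamers copy the circle without needing a poly(A) tail, and any consistent recovery losses are shared by both tissues.

Could the junction come from rearranged DNA or a linear trans-spliced RNA? Sequencing alone would not distinguish these from a circle, but to shift the ratio they would need to be present in amounts approaching the circle's own. TRIzol followed by a column leaves little DNA, an exact exon-to-exon genomic join would be exceptional, and trans-splicing is generally rare. Nothing here suggests either, and the scenario already specifies a real circle.

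The signal should therefore follow circle abundance. At near-100% efficiency, checked by the dilution series, four times the template crosses threshold two cycles earlier after normalisation. Individual pairs will scatter around that value.

The prediction is a tumour-to-adjacent ratio of about 4, corresponding to a ΔΔCt of about −2 (tumour minus adjacent).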